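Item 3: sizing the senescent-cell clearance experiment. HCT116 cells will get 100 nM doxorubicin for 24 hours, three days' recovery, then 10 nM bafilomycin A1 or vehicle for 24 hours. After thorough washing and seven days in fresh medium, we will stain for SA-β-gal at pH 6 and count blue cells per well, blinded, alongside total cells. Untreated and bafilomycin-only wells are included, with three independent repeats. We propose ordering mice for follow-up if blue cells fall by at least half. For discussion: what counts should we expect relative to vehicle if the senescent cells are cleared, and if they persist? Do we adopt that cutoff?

If bafilomycin kills most senescent cells, blue cells per well should fall well below vehicle. If they persist and still stain, the ratio should be near one. Can they persist without staining?

Bafilomycin blocks lysosomal acidification, and SA-β-gal is a lysosomal enzyme whose signal reflects an enlarged lysosomal compartment. The immediate pH change matters little, because staining uses fixed cells in buffer. Disrupted enzyme delivery and maturation could matter more. Seven days after washing allows considerable recovery, but the drug binds tightly and arrested cells do not dilute it by dividing. Lingering suppression is therefore a risk, and bafilomycin-only wells cannot exclude it because they contain few blue cells to begin with.

What else happens during that week? Doxorubicin at this dose can leave cells capable of regrowth, and bafilomycin could change how many enter or escape stable arrest. Cells that resume division may lose the stain, reducing the blue count without dying. Crowding in overgrown wells can also produce blue cells that are not senescent, so slower regrowth after bafilomycin could lower the count too.

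Counting per well avoids simple dilution of a percentage, and blinding handles scoring bias. Total counts cannot settle the matter, however, because a few expanding colonies could conceal either the loss or the survival of the original cells. Washing may detach some enlarged cells, but vehicle wells receive the same handling.

Clearance thus predicts a low ratio, while persistence could give anything from about one to below a half. The outcomes overlap at the proposed threshold.

We should not adopt that cutoff alone. Add daily phase-contrast imaging of marked fields in the same wells, from just before bafilomycin until staining, to follow the enlarged, arrested cells. If blue counts halve and those cells show a comparable excess of death or disappearance over vehicle across the repeats, order the mice. If they remain unstained in place or give rise to colonies, do not order, because the fall would not represent clearance.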